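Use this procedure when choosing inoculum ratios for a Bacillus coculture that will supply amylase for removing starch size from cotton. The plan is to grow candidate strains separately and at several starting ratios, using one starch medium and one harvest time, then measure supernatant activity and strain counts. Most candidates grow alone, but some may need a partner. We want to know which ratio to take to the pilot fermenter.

1. Predict each strain combination by adding its monoculture activities, without weighting by inoculum share or final count. This works well for Bacillus strains that grow independently. Activity usually levels off with density, so multiplying activity per cell by coculture counts gives several times the error and can promise gains from extra cells that never materialize.

2. Assay directly every mixture in which a partner rescues a poor grower. The sum predicts too little for these, the curves below predict too much, and per-cell scaling can have hundreds of times the sum's error.

3. Calibrate the response to density if you need to explain differences among ratios, since the sum gives them all the same value. Grow each strain alone with 0 to 10% partners' spent medium, and measure counts and activity. Filter that medium at 30 kDa beforehand and confirm that it is inactive, so that carried-over amylase is not credited to the strain.

4. Fit V(n) = un/(K + n), with n for density, u for the plateau and K for the half-saturation density. A flat response cannot locate K, so use mean activity for u and half the lowest density as an approximate ceiling for K. Watch for spent medium raising activity, which can inflate u.

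5. Total the curves at each ratio's final densities, and subtract their total at monoculture densities to obtain the population effect. Keep the step 1 sum as the main forecast, since it is the more accurate.

6. Record measured activity minus the curves' coculture prediction separately, because it can partly cancel the population effect. It suggests, at most, that secretion has changed.

7. Compare the shortlisted ratios by replicate assays, since a shift in counts may bring little shift in activity. Send the best measured ratio to the pilot fermenter, and if several tie, choose the easiest to prepare.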